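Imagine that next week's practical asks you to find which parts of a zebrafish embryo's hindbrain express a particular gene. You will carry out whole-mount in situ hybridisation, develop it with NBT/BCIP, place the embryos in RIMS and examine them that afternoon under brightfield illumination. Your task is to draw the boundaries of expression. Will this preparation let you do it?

These images arise when alkaline phosphatase lays down a purple precipitate where the probe has bound, and that precipitate absorbs light from the lamp. Now, recall when RIMS costs us signal. Its iohexol makes xanthene fluorophores, Alexa Fluor 488 for example, glow less brightly, so for a faint fluorescent label we would try a recipe containing less of it. But our boundaries are read from absorbed light, and dimmed fluorescence has no bearing on them. Mount the embryos in RIMS, then, and draw the edges of the purple region.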